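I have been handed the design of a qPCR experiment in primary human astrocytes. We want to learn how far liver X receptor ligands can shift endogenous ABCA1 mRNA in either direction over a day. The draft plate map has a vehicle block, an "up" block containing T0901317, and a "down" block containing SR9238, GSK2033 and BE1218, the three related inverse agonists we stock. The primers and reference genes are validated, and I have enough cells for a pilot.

What tells me that those three go down? So far, only their label and family resemblance, and neither establishes direction at a promoter. BE1218 is a partial activator of the ABCA1 reporter in astrocytoma cells, although the other two repress it. Switching to qPCR will not stop a misplaced activator from diluting my "down" average. I also cannot assume that sparse tumour-line evidence holds in primary cells.

I will therefore name the blocks by compound and spend the pilot on dose curves in our medium, with viability alongside. After converting Ct values to linear, reference-normalised expression, I will compute 100 × (compound − vehicle)/(T0901317 maximum − vehicle). The sign at our working dose gives me the group. A positive plateau well short of 100 means a partial agonist, which gets an intermediate group. I won't rank differences smaller than replicate error.

For independent support, I want TR-FRET for SRC1 recruitment, particularly to LXRβ. I can retest non-recruiters against 3 µM 24-hydroxycholesterol to look for antagonism. Even if BE1218 recruits fully, its efficacy has to come from my transcript measurements.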